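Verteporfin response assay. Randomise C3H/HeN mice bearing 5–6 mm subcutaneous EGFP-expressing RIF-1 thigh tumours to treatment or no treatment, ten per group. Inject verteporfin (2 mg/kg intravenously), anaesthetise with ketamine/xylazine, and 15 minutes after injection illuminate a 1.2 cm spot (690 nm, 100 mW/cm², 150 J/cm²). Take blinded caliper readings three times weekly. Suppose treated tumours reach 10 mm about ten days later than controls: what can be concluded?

With untreated mice as the only comparison, I first wonder whether the light could slow growth by itself. The exposure lasts 25 minutes, but 100 mW/cm² at 690 nm is below the roughly 150–200 mW/cm² at which heating usually becomes a concern. A ten-day delay would require substantial thermal injury, with the tumour held at around 43 °C or more. I would expect only a few degrees of warming in an unpigmented tumour, and ketamine/xylazine tends to cool the mouse. EGFP absorbs blue light, peaking near 488 nm, and has essentially no absorption at 690 nm. Neither route is a credible explanation, and a single dose of unilluminated verteporfin is also unlikely to produce such a delay.

EGFP could matter in another way, because it is a foreign protein in an immunocompetent mouse. Both groups carry it, so it cannot create a difference without treatment. However, photodynamic injury releases antigen and causes inflammation, which could recruit a response against EGFP and lengthen the delay, perhaps appreciably. That would still be a consequence of treatment, so it affects how far I can generalise the number. I do not need it to explain the result, since this drug dose, light dose and short interval should cause substantial vascular damage, and the spot covers the tumour with a margin.

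I would conclude that verteporfin photodynamic therapy delays growth of these EGFP-expressing RIF-1 tumours to 10 mm by about ten days, with light activation of the drug being by far the likeliest cause. The 15-minute interval suggests mainly vascular action, although calipers cannot establish the mechanism. I would report it as a growth delay in this model, and compare parental RIF-1 before claiming the same magnitude for tumours without EGFP.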